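How can a working protein look inactive? A purified oxygenase needs partner proteins, which a cell lysate can provide. Add too much oxygenase and the rate falls, probably because its molecules divide the scarce partners among themselves and few get a complete set. In general, a poor signal may reflect competing demand for something essential.

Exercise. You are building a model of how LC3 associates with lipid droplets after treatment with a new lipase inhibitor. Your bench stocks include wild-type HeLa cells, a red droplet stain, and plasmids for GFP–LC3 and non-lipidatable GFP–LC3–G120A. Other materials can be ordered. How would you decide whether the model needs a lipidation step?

Solution. In the stock cells, the mutant would face other claimants for its binding partners, and the weaker claimant tends to read low. Droplet sites correspond to the lysate's partners, and endogenous lipidated LC3 to the surplus enzyme. A diffuse mutant could thus put a needless step into your model. Since the cell makes this rival itself, lowering your plasmid dose won't remove it.

The same stimulus can leave G120A diffuse in wild-type cells and punctate in ATG5 knockouts. That evidence comes from infection, and competition is unproven, so test your inhibitor directly. Order a knockout with its parental line, and confirm that it lacks LC3-II after chloroquine. Give each reporter in each line vehicle, inhibitor or two hours of starvation as a control, and subtract the matching vehicle counts. Include the lipidation step if only parental GFP–LC3 responds, provided that knockouts still form droplets.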